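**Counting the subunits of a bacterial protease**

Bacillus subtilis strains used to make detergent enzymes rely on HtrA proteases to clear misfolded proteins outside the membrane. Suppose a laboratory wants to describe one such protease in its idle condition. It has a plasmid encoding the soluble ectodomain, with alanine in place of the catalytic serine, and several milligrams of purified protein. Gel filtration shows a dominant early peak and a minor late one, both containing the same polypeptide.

The essential sample is still missing, because the resting state must be assigned from the wild type. Replacing the catalytic serine can itself alter assembly, enough to make a monomeric ectodomain purify mainly as a hexamer. Trapped host peptides may contribute, but the substitution may also change the protein's conformation. A stripped and refolded mutant therefore remains an unproven substitute. Evidence for this effect is limited to a single enzyme, and the following procedure shows whether it extends to yours.

1. Revert the alanine to serine, leaving the tag and boundaries unchanged.
2. Purify both versions without denaturant, using nickel resin and then gel filtration, and save all peaks. Test for self-digestion before assuming it will be a problem.
3. Verify the wild type's length by SDS-PAGE. Verify its activity by incubating 10 µM enzyme with 10 µM β-casein at 37°C.
4. Apply each protein to a calibrated column at 10, 50 and 200 µM. Earlier elution at higher loads suggests self-association. Repeat between pH 6 and 9, since acid dissociates some HtrAs.
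5. Calculate apparent mass divided by sequence mass. A flexible monomer can give somewhat more than one. Resolve unclear values by multi-angle light scattering or ultracentrifugation.
6. Rerun each isolated peak. If the species exchange slowly, their proportions may reflect how the batch was prepared.
7. Take the resting state from full-length, active wild type without substrate. Label species unique to the variant as mutant-associated, and explore them through peptide mass spectrometry, refolding and substrate addition. If intact wild type cannot be obtained, mark the assignment as provisional.
8. Use cryo-EM only for the architecture of large species, since it largely overlooks monomers of this size.

Do not reject a monomer as damaged. Although many HtrAs are trimers or larger, Gram-positive ectodomains can rest as single chains. Membrane attachment or substrate may still bring those chains together in the cell.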